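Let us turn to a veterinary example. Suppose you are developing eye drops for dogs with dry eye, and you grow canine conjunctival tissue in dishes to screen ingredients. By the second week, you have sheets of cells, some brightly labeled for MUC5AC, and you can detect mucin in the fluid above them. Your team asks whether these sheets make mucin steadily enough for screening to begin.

Think of a warehouse that keeps shipping after its factory has closed. Your stain shows the stock, and your fluid assay shows the deliveries. Goblet cells can supply both after their MUC5AC message has vanished.

So how do you inspect the factory? Above all, freeze some epithelium from each dog on the day you collect it. If you start measuring a week later, you may mistake an already collapsed level for a steady one. Then harvest matched outgrowths at seven and fourteen days, without the original tissue pieces.

Now ask four questions. How much MUC5AC mRNA remains relative to the fresh cells, using canine primers and stable reference genes? Does a blot still show the very large form of the protein? Is mucin inside the cells holding steady? Is release over equal intervals holding steady too? Divide those last two by total cell protein. If the message is absent and your PCR controls work, reject the sheet, however bright it looks.

The evidence here is limited and comes from human cells, so let this time course tell you how dog cells behave.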